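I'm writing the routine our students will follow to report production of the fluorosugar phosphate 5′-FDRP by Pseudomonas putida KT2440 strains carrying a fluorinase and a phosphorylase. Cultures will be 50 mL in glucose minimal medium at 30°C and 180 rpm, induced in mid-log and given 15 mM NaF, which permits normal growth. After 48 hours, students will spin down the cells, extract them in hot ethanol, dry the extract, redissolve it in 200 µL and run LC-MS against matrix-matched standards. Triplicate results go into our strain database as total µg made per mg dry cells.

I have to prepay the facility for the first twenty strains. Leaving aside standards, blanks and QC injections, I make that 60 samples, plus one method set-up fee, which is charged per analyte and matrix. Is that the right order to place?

Twenty strains in triplicate do give us 60 samples, provided the pellet contains everything we mean by total made. Spinning down and extracting in hot ethanol is a way of measuring intracellular pools, usually in growing, intact cells. We are asking it to account for 48 hours of production of a foreign compound, so we should check where product could go missing.

Could extraction destroy it? Hot ethanol is routine for sugar phosphates, so we have no particular reason to change that. Ion suppression is addressed by the matrix-matched standards, and normal growth argues against fluoride causing wholesale lysis.

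That leaves the medium we pour away. We normally expect a charged sugar phosphate to stay inside, but a glucose batch culture will probably have spent much of those 48 hours in stationary phase. A product the cells may be unable to use has had a long time to escape through transporters, leakage or a little lysis, and normal growth excludes none of these. The volumes make this matter. If we assume typical values of 1 mg dry cells per mL and 2 µL of cell water per mg, we have 0.1 mL inside the cells against 50 mL outside. Medium at just one five-hundredth of the internal concentration would hold half the product. We don't know that it does, but release could differ between strains and distort the ranking as well as the totals.

Could we extract whole broth and stay at 60? Drying it would concentrate the medium salts and NaF along with our analyte, while diluting it risks losing weak producers. A pilot on one strain would not clear the other nineteen either.

I'm confident that pellets alone cannot justify the label total, though I can't predict the share outside. We should order 120 samples and two set-up fees, covering cell extract and spent medium, and have students add the amounts in the two fractions before dividing by dry mass.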